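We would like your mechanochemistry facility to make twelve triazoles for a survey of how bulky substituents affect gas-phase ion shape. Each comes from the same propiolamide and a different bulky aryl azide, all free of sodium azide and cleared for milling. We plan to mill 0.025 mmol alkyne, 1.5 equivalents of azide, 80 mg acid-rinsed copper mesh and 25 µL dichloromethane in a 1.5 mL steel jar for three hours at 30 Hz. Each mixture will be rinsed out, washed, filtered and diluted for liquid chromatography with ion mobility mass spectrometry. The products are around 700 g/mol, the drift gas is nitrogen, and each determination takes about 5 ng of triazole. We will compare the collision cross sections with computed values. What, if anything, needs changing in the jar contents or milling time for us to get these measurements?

Bulky aryl azides may react slowly, which makes longer milling or extra catalyst tempting. What matters for your measurement, though, is whether enough triazole forms to be detected.

Full conversion would give 0.025 mmol × 700 mg/mmol = 17.5 mg. Assuming a poor 1% yield and only 10% recovery, you would still have 17.5 mg × 0.01 × 0.1 = 17.5 µg, enough for 17,500 ng/5 ng = 3,500 determinations. An outcome a hundred times worse would still supply 3,500/100 = 35, so improving the yield is very unlikely to change what you can measure.

Low conversion would leave plenty of starting material, but chromatography and mass selection separate it from the product, and a cross section comes from ion mobility rather than signal intensity. Residual copper should be largely removed by the workup and chromatography, and any copper adducts differ in mass and isotope pattern from the protonated ion.

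The wrong regioisomer would matter more, because it has the same mass and a different shape. However, copper catalysis strongly favours the 1,4-triazole, and the acid-rinsed mesh supplies a surface that milling continually renews. Uncatalysed addition should be slow near ambient temperature and, with a propiolamide, generally also favours the 1,4 product. It is therefore unlikely that the main product peak would be the 1,5 isomer.

The particular hazards of combining inorganic azide with dichloromethane or copper do not arise, since your azides are free of sodium azide and cleared for milling.

Nothing needs changing in the jar contents or the three-hour milling time. I expect yields to vary with steric bulk, but am highly confident that the procedure will give enough material for all twelve measurements.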